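A hasty reader would take a high protein value from a blood-separating strip to mean protein-rich blood. Yet, for unknown reasons, the uniform-looking plasma zone yields more protein beside the red cells, so cutting there inflates the result. In general, changing which part is sampled can pass for a change in the whole.

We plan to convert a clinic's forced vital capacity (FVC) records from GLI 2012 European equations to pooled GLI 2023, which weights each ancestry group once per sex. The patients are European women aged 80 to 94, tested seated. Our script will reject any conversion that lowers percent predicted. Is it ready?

The pooled curve compares ages represented by different mixtures of people, and such comparisons lean toward whoever becomes more prominent.

| Strip | Reference |
|---|---|
| Whole plasma zone | All ancestry groups |
| Position of the cut | Ancestry mix at each age |
| Protein-rich band | Europeans, who have the largest volumes and dominate the oldest data |
| Inflated protein | Probably inflated late-life predictions |

Unlike a cut, the reference sample cannot be repositioned, so you must compare equations.

The script is not ready. Constant weights can let a changing mix enter the age curve, and a refitted curve can leave the groups' range. At average height, GLI 2023 FVC exceeds the European prediction after about 78 in women and 91 in men, so many valid conversions here will lower percent predicted. Remove the rejection rule, and check each record against old percent predicted × old prediction / new prediction.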